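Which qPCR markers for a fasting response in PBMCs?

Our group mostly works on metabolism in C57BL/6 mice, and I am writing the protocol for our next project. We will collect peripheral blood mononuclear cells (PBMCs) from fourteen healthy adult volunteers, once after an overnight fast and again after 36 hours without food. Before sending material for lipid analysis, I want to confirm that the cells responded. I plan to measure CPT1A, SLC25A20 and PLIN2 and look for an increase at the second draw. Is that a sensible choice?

Best answer: Yes, those are the right genes for your samples.

The trouble with this panel comes when people carry it over to mouse PBMCs. After 24 hours without food, young C57BL/6 males show no clear increase in Cpt1a or Slc25a20, and Plin2 goes down, so a good fast can look like a failed one. There the response is confirmed by a group-level drop in Srebf1, Insig1 and Scd1. The mouse results differ between labs, so for your group's animal projects, try both panels on paired fed and fasted samples before discarding either.

Your cells, however, come from healthy adult people. In human PBMCs, all three of your PPARα targets are higher after 36 hours of fasting than after an overnight fast, which is exactly the comparison you are making.

Process both draws in the same way, normalize to reference genes that stay stable, and compare each volunteer's second sample with their first. Take a rise across the group as your confirmation, and go ahead with the panel you have chosen.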